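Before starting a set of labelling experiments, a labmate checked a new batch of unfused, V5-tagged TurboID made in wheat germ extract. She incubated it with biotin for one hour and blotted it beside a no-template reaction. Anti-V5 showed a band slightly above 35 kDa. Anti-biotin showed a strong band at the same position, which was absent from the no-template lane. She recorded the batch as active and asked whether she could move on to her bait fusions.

She can go ahead. Judging a ligase by its own biotin band is misleading when the enzyme is unfused AirID, which shows no detectable self-labelling even when active and must be tested on an acceptor-tagged substrate or, as a fusion, on a known partner. Her enzyme is TurboID. It was evolved by selection for self-labelling, so a band at its own size is an appropriate sign of activity.

Her controls support the ordinary reading. The V5 blot locates the enzyme, the biotin signal coincides with it, and the no-template lane excludes an endogenous biotinylated protein at that position. There is no reason to add an AviTag test, which might even confuse matters because active TurboID may fail to label that substrate.

Her next step is the usual one. She should mix a bait fusion with a known partner for one hour at 26 °C, add 500 nM biotin, and start with one hour of labelling. Free TurboID and a non-interacting protein will show whether the partner signal is specific.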